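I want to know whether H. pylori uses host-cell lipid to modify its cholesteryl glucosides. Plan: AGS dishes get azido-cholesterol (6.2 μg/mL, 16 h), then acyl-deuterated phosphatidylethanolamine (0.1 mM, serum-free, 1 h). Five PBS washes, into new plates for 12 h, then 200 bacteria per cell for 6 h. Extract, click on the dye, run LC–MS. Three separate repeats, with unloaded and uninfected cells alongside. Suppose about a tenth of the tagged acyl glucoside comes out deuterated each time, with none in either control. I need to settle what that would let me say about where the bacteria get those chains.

The two labels report on different parts of the molecule. The azide marks glucoside built from the cholesterol supplied to the AGS cells, while the deuterium mass shift marks an acyl chain that began in the supplied phosphatidylethanolamine. AGS cells do not make these glucosides, so a doubly labelled product reflects bacterial assembly.

Could the deuterated lipid have reached the bacteria from the plastic, bypassing the cells? That would require a substantial deposit in the infection dish. The loading dish is left behind, however, and the cells are washed five times and spend 12 h in new plates before bacteria arrive. Any free carryover should be tiny beside the cell-associated pool.

The result would therefore support saying that *H. pylori* uses acyl chains from host-cell lipid to modify its cholesteryl glucosides. The host contribution is at least about a tenth of the tagged product, and probably more, since unlabelled host lipid dilutes the tracer. The chains may come directly from phosphatidylethanolamine or from other lipids into which the cells moved them.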